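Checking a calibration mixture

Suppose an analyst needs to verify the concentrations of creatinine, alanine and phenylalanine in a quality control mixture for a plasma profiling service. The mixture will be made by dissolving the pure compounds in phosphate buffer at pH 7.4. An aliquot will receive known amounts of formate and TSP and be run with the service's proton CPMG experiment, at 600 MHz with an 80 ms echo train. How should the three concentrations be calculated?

Ordinary quantification compares a compound's area per proton with that of an internal reference, an approach that falls short when the tube contains much protein. In unextracted plasma, interaction with protein broadens and weakens metabolite peaks. Concentrations typically read up to 30% low, and phenylalanine can be short by a third. TSP also loses signal with albumin. For such samples at these settings, one uses another reference and multiplies each result by (0.567 × B + 0.9984), where B is the linewidth in Hz in excess of a protein-free standard, after allowing for shim.

This mixture, however, consists of pure compounds in buffer. It contains no protein to affect either the analytes or TSP, so the ordinary calculation applies.

1. Record the volumes of the aliquot and all additions, and calculate the dilution factor and the TSP concentration in the tube.
2. Shim well and allow enough time between scans for full relaxation, as in any quantitative NMR measurement.
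3. Phase the spectrum, correct the baseline, and integrate TSP and one resolved signal from each compound.
4. Divide each area by the number of protons contributing to it, which is nine for TSP.
5. Divide each compound's area per proton by that of TSP, and multiply by the TSP concentration in the tube.
6. Multiply by the dilution factor to obtain the concentration in the original mixture.

If a result disagrees with the intended concentration, examine the weighing, pipetting, relaxation delay and integration. If all the lines are broad, check the shim. Sharing an acquisition method with plasma samples does not give a buffer solution their signal losses.

The analyst should report the three concentrations as calculated against TSP, with no linewidth correction.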